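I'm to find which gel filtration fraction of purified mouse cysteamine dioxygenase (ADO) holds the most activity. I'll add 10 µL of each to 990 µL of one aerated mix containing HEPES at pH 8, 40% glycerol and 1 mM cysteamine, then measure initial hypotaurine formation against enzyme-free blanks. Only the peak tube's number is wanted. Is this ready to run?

Air oxidation of the thiol is the obvious worry, but the blanks account for any product formed without enzyme.

What about all that glycerol? A supporting ingredient in huge excess can steer a process, as when the choice of buffer sugar decides, nobody knows why, whether Ilyonectria fungi can be transformed with DNA. And glycerol does activate ferrous mouse ADO, probably by encouraging productive two-point binding of cysteamine. At 40%, kcat/KM rises about fivefold, and at 55% about sevenfold.

To mislead me, though, it would have to favour one tube over another, or I'd have to compare my rates with those from another solvent. Every fraction supplies the same enzyme to the same mix, so all rates rise by one factor and the peak stays put. I'll run it as written and take the most active tube.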